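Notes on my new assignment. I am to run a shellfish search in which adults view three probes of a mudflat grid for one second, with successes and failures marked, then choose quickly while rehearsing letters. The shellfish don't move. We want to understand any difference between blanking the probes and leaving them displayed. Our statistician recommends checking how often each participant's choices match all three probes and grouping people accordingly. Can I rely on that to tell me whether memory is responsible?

For detecting habitual exact copying, yes. For proving that memory causes it, no. Blanking leads about one in seven adults to keep repeating all the probes, even failed ones. If I only averaged, I would mistake that for everybody's recall slipping, when these people have every position right. They may be pursuing another goal, or falling back on positions because outcomes are hard to retain as well.

I need equal numbers of trials with none, one, two and three successes, and a displayed control with identical timing and wording. Missed successes and repeated failures get separate columns. Among trials with a failure, a full match on half or more makes someone a copier. That line works for exposing the group, even though it hasn't been benchmarked against others.

Next I compare copier rates. Low rates in both conditions mean I use each column's average, still without inferring forgetting, as inexact copying goes unflagged. A substantial rate in either means a separate copier summary. Since their errors could be memory costs, I will leave them in the total regardless.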